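Would you correct a trace measurement with a concentrated standard, Daniel? Analysts who do so for egg in baked food can clear a product that should fail. Their assay misses a larger fraction at low levels, for reasons still unknown, so the correction is too small.

Or would you copy a broth recipe onto plates? Bacteria that recover from the oxidant diamide in liquid may form no colonies at that concentration on agar. Probably the crowd destroys the chemical, while scattered cells keep receiving more.

I see no common mechanism, only a number trusted outside the range where it was earned.

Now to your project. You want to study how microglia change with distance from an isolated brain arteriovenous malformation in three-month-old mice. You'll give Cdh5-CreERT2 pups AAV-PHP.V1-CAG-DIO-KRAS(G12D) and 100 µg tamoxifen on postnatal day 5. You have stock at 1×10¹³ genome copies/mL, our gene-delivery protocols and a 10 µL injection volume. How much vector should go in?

Your nearest guidance was written for another objective, and adjusting from such guidance usually leaves you too close to it. Those protocols are your concentrated standard and your broth. They try to reach as many cells as possible, while you probably need only a rare one to start a lesion. A seemingly tiny 1×10⁹ copies gives nearly 60 lesions and shortens survival. Microglia far from one lesion could lie beside another, flattening your gradient.

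Begin with the count you want. About 3×10⁷ copies gives roughly two lesions in mice that reach adulthood. Using PBS with 0.001% Pluronic F-68, dilute your stock 1:100, then 1:10, then three parts to seven. That estimate rests on few mice, so include pilot groups at 1×10⁷ and 1×10⁸, and check survival and whole-brain lesion spacing at three months before committing your litters.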